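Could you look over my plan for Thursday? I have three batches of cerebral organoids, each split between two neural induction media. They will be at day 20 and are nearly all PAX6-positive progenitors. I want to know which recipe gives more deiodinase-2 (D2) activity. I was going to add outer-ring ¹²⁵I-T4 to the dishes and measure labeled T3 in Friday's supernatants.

Those supernatants could make you call both groups inactive when both have D2. Such young organoids may release no measurable T3. Nobody has settled why, but intracellular retention and breakdown by deiodinase-3 (D3) are candidates.

Break the tissue open on Thursday instead. Sonicate several washed pools per batch and recipe on ice, using 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose. Set some aside for protein determination before bringing dithiothreitol to 20 mM.

Start with 50–100 µg protein, 100,000 cpm tracer purified that day, and 2 nM T4 per 200 µL. Put 10 nM unlabeled T3 in every tube to divert D3 from your product, and raise it if T2 or reverse T3 appears. Allow 1–3 hours at 37°C, confirming that the rate stays steady and over 80% of the T4 remains. Extract each complete reaction with two volumes of cold methanol for radiochromatography.

Subtract tissue-free blanks, then calculate 2 × T3 share of counts × pmol T4 ÷ (mg protein × hours). Compare the recipes' enzyme capacities using one average per batch for each.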